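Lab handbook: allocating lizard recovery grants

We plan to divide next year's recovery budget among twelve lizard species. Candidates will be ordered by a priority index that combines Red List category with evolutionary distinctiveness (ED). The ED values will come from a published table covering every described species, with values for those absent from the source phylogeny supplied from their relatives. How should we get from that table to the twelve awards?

1. Separate imputed scores from tree-derived ones. Scores from incomplete trees can hold up, while imputed ones can run high or low by method, misdirecting grants.
2. Recalculate on taxonomically complete dated trees, so all candidates share one basis. From root to tip, sum each branch's length divided by its number of descendant species, then take the median across trees.
3. Compare old and new lizard scores within each group, because results differ between labs.
4. Rebuild the index. Let an imputed score decide an award only after recalculation or independent evidence.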